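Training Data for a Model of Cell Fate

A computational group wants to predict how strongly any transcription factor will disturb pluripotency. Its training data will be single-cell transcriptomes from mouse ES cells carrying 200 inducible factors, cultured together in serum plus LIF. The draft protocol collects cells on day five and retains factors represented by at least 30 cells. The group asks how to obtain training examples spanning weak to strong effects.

Collect the training cells about 24 hours after induction. Potent factors have already reshaped expression by then, and their cells subsequently divide less and die more.

If undifferentiated cells grow as exp(r × t), cells with net growth deficit Δr grow as exp((r − Δr) × t). Dividing gives their relative representation, exp(−Δr × t). With one doubling lost daily, an expected 160 cells becomes roughly 80 on day one, 20 on day three, and five on day five. The 30-cell filter would then erase the strongest training examples. That deficit is illustrative, so measure yours by inducing known factors separately.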